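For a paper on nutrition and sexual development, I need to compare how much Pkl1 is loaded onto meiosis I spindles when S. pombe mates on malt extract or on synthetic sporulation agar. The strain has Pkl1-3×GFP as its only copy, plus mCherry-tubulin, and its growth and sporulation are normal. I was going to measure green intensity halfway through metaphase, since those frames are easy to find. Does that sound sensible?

A mid-metaphase value would pass off loading on an abnormal spindle as normal. Expect this fusion to shorten the metaphase I spindle, prolong that phase and cause anaphase protrusions, however good the spores look.

On each medium, follow tagged and untagged zygotes and neighboring mitotic cells through spindle breakdown, with rich-medium mitosis as a reference. Compare phase by phase. If assembly matches, as expected, measure one minute before the length plateau. Divide background-subtracted, integrated GFP by the corresponding tubulin signal in sum projections, and state that native Pkl1 levels may differ.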